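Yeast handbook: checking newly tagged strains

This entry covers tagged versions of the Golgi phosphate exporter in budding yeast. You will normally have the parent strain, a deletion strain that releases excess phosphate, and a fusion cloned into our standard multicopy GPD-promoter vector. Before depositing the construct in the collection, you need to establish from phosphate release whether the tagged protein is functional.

Move the fusion to a single copy under its own promoter before scoring it. An overproduced exporter can cause as much release as the deletion, probably through a small plasma membrane pool, despite healthy growth and mainly Golgi fluorescence.

1. Verify near-parental transcript in two independent integrants, because these strains decide the verdict.
2. Load them, the parent, the deletion and the multicopy strain with tracer, wash cold, and chase with unlabeled phosphate. Report medium counts / (medium + pellet counts) to allow for unequal loading. Pass the fusion if the integrants match the parent.
3. Measure sulfate release too, because damaged cells leak indiscriminately.
4. Image the tagged strains at one exposure with a surface marker, because puncta distract from weak peripheral signal.
5. Separately, compare the multicopy plasmid with empty vector in the parent. Increased release there is a gain of function, since nothing needed rescuing.

Nobody knows how much expression is too much, so do not substitute a supposedly moderate promoter for the native one.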